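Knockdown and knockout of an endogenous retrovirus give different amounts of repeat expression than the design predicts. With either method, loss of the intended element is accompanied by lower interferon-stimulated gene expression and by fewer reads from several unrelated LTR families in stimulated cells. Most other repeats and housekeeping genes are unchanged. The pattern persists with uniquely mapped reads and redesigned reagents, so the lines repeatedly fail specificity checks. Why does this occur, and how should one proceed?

The other LTR families are probably downstream of the targeted element. Many LTRs carry STAT, IRF and NF-κB binding sites, so if the element amplifies this signalling, removing it can lower their expression regardless of sequence similarity. Agreement across methods, reagents and unique mapping argues strongly against off-target effects, but does not prove feedback.

- Compare unstimulated and stimulated cells. The affected families should be inducible in controls.
- Add interferon beta to the depleted cells, and block signalling in controls with ruxolitinib or an IKK inhibitor. Rescue and a matching drop, respectively, would support the explanation.
- If interferon fails to rescue, check STAT1 phosphorylation and neighbouring genes, and re-express the element to distinguish a transcript effect from local regulation.

Keep the lines, and use expressed repeats that do not respond to stimulation to check for general silencing. Report the phenotype as accompanying a fall in several families after targeting one, since their RNA may also drive the interferon response.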